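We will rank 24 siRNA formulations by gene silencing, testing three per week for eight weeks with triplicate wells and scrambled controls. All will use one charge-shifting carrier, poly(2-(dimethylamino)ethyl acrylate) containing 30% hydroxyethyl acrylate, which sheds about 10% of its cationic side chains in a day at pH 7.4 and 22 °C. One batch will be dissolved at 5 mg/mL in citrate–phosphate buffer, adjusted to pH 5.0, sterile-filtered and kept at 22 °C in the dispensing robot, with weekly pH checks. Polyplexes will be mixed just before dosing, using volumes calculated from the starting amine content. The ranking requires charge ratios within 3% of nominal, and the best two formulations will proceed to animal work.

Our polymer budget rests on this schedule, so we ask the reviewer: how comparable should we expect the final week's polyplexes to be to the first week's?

The stock must last about fifty days, while the 3% tolerance is less than the polymer loses in eight hours at pH 7.4. Storage at pH 5.0 therefore has to slow hydrolysis at least 170-fold. If the rate simply followed hydroxide concentration, it would fall about 250-fold, and the final week's polymer would have lost roughly 2% of its side chains.

That looks acceptable, but it is an optimistic estimate. Hydrolysis tends to slow as carboxylates accumulate, so the first day's loss may understate the rate for fresh polymer. The chain is also more fully protonated at pH 5.0, which attracts hydroxide and activates the esters, while water and buffer can contribute routes that acidification does not suppress in proportion. Neighbouring hydroxyethyl groups may assist cleavage too. Lowering the pH further should help, but with diminishing returns, until acid catalysis takes over.

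Each cleavage also removes a bound amine and leaves an acid group that will be negatively charged at dosing pH. Even a 2% loss of side chains thus means about a 4% loss of net positive charge. Volumes calculated from the starting amine content would correct for neither change.

Microbial growth is unlikely after sterile filtration, and mixing just before dosing limits ageing of the polyplexes themselves. However, the weekly pH checks cannot establish stability, because the buffer will mask the chemical change. Triplicates and scrambled controls share the same ageing stock, so they cannot correct for it either. Since each formulation is tested in only one week, any resulting change in siRNA binding or release would be attributed to the formulation and could alter which two advance.

I would expect the final polyplexes to have several percent less net cationic charge than the first, probably putting them outside your tolerance. I am confident of the direction, though much less sure of the size or its effect on silencing.

Keep the schedule and the single batch, but divide the freshly prepared pH 5.0 solution into single-use aliquots, store them at −80 °C and thaw one for each dosing day. This should need little extra polymer. Before the first dosing, use proton NMR to check that a thawed aliquot matches fresh material.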